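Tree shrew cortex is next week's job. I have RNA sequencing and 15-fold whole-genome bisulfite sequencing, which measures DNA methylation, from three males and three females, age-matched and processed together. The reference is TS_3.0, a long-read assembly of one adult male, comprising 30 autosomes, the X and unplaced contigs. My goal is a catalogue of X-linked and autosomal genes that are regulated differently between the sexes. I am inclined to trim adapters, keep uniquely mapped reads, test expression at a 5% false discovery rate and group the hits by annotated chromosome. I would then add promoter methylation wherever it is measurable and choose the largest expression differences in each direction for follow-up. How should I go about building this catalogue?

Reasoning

Three animals per sex will give limited power, so modest differences may be missed. That makes the catalogue incomplete without invalidating its strong hits, and age matching and joint processing remove the obvious confounders. Fifteen-fold methylation coverage falls to about sevenfold on the male X, which is noisy at single sites but workable when pooled across a promoter.

The chromosome list bothers me more. The assembly came from a male, yet it names no Y. His Y sequence must therefore be missing, sitting among the unplaced contigs or joined to another chromosome. Your males will produce Y transcripts regardless, and several mammalian Y genes have similar partners on the X. If the Y copy is absent, reads from conserved stretches can align to the X partner, and they count as unique because their true source is not there to compete. If Y sequence was assembled into the X, they align perfectly under the wrong label.

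Either route could create an apparently male-biased X-linked gene, or hide the female bias of one that escapes X inactivation. Since females contribute essentially nothing to a misplaced Y gene, its fold change would be enormous, and ranking by effect size would send it straight to follow-up. Promoter methylation would offer no independent check, because those reads use the same reference.

I would keep your pipeline but resolve Y sequence before grouping or ranking, as I am fairly confident the risk is real, though limited to a few genes. First, compare male and female depth in the bisulfite data. Autosomes should match, X regions should be about twice as deep in females, and Y regions should be nearly empty in females and relabelled accordingly. Second, assemble the male transcripts, add those with male-only genomic support to the reference where missing, and remap. Build the catalogue from those corrected counts, listing probable Y genes separately.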